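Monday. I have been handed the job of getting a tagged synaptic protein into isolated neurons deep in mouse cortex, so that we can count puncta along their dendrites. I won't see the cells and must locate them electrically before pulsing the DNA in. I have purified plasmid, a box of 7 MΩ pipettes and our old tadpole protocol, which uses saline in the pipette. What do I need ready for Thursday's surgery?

The saline comes from tadpoles, and that matters. In mice it can give convincing contacts without any expression, so nothing at the rig would warn me. I will put the DNA in potassium gluconate internal solution instead, the kind we use for whole-cell recording.

I'll halt at 8–10% above baseline resistance and let off the pressure. Quiet cells must spike to a brief current injection (2–5 ms, 10–200 nA) before I electroporate them.

Support for the switch comes from one laboratory, so I'll section my first two brains before booking more surgeries.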